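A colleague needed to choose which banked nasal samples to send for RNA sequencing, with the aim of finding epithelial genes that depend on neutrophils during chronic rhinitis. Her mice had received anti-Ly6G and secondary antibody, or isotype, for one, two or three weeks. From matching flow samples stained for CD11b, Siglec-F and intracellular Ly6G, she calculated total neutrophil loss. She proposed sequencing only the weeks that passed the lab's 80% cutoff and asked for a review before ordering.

The selection should wait until the cutoff has been applied to Siglec-F+ and Siglec-F− neutrophils individually. With continued dosing, nasal Siglec-F+ cells can stay depleted while the loss of Siglec-F− cells fluctuates. Her rule could therefore reject a week in which one population was nearly absent, and it leaves her unable to say which cells any gene change relates to.

She should reopen the files and divide the CD11b+ intracellular-Ly6G+ gate by Siglec-F against a fluorescence-minus-one control. For both populations, she should tabulate weekly frequencies and absolute counts, then compute 100 × (1 − treated mean count / that week's isotype mean count), including confidence intervals. The pattern is not well established and has not appeared in every lab, so this table is also her test of whether it occurs here.

She can then choose samples by which cells were missing and for how long. Where only Siglec-F+ cells fell, altered genes suggest their involvement, although the antibody also binds the others. Unaltered genes might still depend on the neutrophils that remained.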